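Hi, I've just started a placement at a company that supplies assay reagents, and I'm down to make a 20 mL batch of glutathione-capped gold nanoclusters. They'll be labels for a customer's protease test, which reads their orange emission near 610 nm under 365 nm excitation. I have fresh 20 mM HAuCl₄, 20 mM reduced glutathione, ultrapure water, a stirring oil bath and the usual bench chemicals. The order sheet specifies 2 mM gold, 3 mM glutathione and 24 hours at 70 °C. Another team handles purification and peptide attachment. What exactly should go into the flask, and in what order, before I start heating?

For 20 mL, the order sheet requires 40 µmol of gold and 60 µmol of glutathione. That means 2.0 mL and 3.0 mL of your respective stocks, leaving 15.0 mL of water. Whether anything else belongs in the flask depends on what those ingredients already do.

Glutathione is both the cap and the reducing agent. It converts Au(III) into Au(I) thiolate complexes, which slowly assemble around small gold cores at 70 °C. That thiolate-rich shell gives the orange emission, and your 1.5 to 1 ratio suits it. Adding borohydride or citrate would risk making different, poorly emitting particles.

HAuCl₄ brings acid and chloride along with the gold, so the mixture will be distinctly acidic. This preparation works at that natural pH and needs no base or buffer. Acid, leftover glutathione and unreacted gold could disturb a protease or the peptide coupling, but purification comes before either use. Glutathione also supplies amine and carboxyl groups for attachment, so nothing in the order calls for a second ligand. Ultrapure water contributes nothing troublesome, and its dissolved air is tolerated.

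Putting the water in first keeps the two stocks from meeting at full strength, and mixing at room temperature lets the complexes form evenly. The yellow colour should fade, possibly with some passing cloudiness, before a pale yellow solution develops on heating.

Add 15.0 mL of ultrapure water to a clean flask, then 2.0 mL of 20 mM HAuCl₄, then 3.0 mL of 20 mM glutathione while stirring at room temperature. Stir for about five minutes, until nearly colourless, then cap and heat at 70 °C with gentle stirring for 24 hours. Nothing else goes in. I am confident this will give the orange-emitting clusters ordered.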